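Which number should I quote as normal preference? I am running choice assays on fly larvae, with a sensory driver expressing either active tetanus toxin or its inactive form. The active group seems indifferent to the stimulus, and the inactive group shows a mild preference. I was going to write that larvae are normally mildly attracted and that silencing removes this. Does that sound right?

Your mild score comes from neurons making a foreign protein, and even inactive toxin can weaken behavior to a level between normal and silenced. It may therefore underestimate normal preference.

Rerun both groups alongside background-matched larvae expressing neither toxin, such as UAS-TNT with the driver's empty landing site. Quote their mean as normal. Subtract the inactive group's mean from it, with a confidence interval, to see whether your assay is affected, since some are not. Until then, write that normal preference is unmeasured and may be higher.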